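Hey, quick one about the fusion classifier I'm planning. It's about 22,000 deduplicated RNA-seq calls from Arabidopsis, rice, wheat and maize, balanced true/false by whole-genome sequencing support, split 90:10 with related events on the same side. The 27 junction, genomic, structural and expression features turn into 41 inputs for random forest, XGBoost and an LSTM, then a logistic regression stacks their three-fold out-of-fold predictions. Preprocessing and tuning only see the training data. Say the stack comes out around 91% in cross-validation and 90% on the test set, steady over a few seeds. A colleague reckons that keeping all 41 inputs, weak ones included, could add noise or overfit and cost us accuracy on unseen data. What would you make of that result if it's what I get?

I'd take it as a classifier that generalises well, at about 90% accuracy, and I'd keep all 41 inputs.

Your colleague's worry would bite if you had few examples per input, or if information had leaked into the evaluation. You have roughly 19,800 training calls, or nearly 500 per input. Random forest and XGBoost cope well with a handful of weak features, since their splits favour the informative ones. The LSTM may be more sensitive, but the stacker learns from out-of-fold predictions, so a model that memorised noise would earn little weight.

The test set also measures the very thing in question. Related events stay together, and preprocessing and tuning never see those calls, so any cost of fitting noise is already included in the 90%. With about 2,200 test calls, the 95% interval is roughly 1.3 points either way, a bit wider if many are related. A one-point drop from cross-validation fits within that, and slight optimism after tuning is normal anyway. The steadiness across seeds tells you it wasn't a lucky training run.

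That doesn't prove a smaller feature set couldn't do equally well or a shade better, but nothing here suggests a meaningful gain from pruning. I'd report about 90% held-out accuracy at separating calls with and without whole-genome support, on a balanced set from these four species.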